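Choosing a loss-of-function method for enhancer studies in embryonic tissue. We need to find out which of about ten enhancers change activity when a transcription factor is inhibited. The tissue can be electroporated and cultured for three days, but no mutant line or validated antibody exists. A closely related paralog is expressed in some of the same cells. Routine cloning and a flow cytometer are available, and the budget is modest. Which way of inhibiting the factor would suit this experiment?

I'd screen with a dominant-negative construct, then confirm the hits by knockdown. A dominant negative is cheap, acts without waiting for existing protein to decay, and will probably block the paralog too, so redundancy is less likely to hide a response. The tradeoff is that hits initially implicate the family rather than your particular factor.

1. Use a design established for that family, usually the DNA-binding domain without its activation domain, or a dimerizing partner that cannot bind DNA. An Engrailed repressor fusion is stronger, but can silence enhancers that bind the factor without needing it.
2. Co-electroporate each GFP reporter at about 1 µg/µl with a constitutive red marker at 0.3 µg/µl and the dominant negative at 0.5 to 1 µg/µl. Pilot two or three doses on a known target, if you have one, and keep total DNA constant.
3. Compare against empty vector and a version with the inhibitory domain disabled, or the repressor domain alone for a fusion. In each condition, include a minimal promoter reporter and an active enhancer from a cell type in the same tissue that the factor doesn't control, to reveal general shifts in either direction. A repressor fusion may raise even unrelated enhancers a few fold over the repressor alone, which a nearly silent minimal promoter can miss. Call an increase specific only if its fold change clearly exceeds the unrelated enhancer's.
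4. Run flow at about 48 hours, measuring GFP within live, red cells in at least four replicates across separate days. Check a cell type marker too, because a fate change can mimic enhancer regulation.
5. Retest hits with two independent shRNAs against the factor, alone and combined with paralog knockdown. You can validate these without an antibody by qPCR on sorted cells, or by flow against a fluorescent fusion carrying the target sequence.

CRISPR with two or three guides is the better first choice if you must distinguish the paralogs from the outset or the family has no reliable dominant-negative design. Editing can be checked by amplicon sequencing, but it is mosaic, and GFP made before the protein disappears can mask an effect, so use all three days and a destabilized reporter. Morpholinos act quickly but cost more per target.

For your best hits, mutate the predicted binding sites. Losing the response is good evidence that regulation is direct.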